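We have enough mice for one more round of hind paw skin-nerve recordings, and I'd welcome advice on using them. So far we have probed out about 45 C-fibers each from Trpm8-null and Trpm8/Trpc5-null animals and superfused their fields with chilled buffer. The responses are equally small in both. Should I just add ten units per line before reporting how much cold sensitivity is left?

Spend those mice on searching with cold. Forty-five units can miss a class comprising roughly 7% of fibers (3/n), even a touch-sensitive one, and rare strong responders might separate your lines.

In every genotype, hold the skin at 33–35°C and glide ice just above the corium without contact. Isolate briskly firing units, rewarm them, then apply controlled cooling. Screen at least 100 filaments per line, reporting positives over filaments tested.

Since ice selects vigorous fibers, estimate prevalence only from probed units, using the same baseline. Treat differences as tentative until confirmed pharmacologically.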